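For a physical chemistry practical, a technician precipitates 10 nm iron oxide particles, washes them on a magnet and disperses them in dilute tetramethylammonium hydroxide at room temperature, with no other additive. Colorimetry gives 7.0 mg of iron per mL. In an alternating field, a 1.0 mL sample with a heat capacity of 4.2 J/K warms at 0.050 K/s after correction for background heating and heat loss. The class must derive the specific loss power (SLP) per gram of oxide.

Begin with the source of each reading. The particles turn field energy into heat, so conservation of energy gives P = C × dT/dt, where C is the sample's heat capacity. Here P = 4.2 × 0.050 = 0.21 W.

The color assay responds to all the iron in the digested sample. If a fraction F of that iron belongs to magnetic cores, and the oxide is about 70% iron by mass, then the mass producing heat is m = F × iron concentration × volume/0.70.

F can fall to around one half after warm citric acid treatment, which etches cores into complexes and tiny fragments that are assayed but scarcely heat. In that case m has to come from the fluid's spontaneous magnetic moment. These particles, however, were washed and dispersed in a cool base without citrate. Nothing has etched them, so F can be taken as one and the assay supplies the mass directly.

It follows that m = 7.0 × 1.0/0.70 = 10 mg, and SLP = 0.21 W/0.010 g = 21 W per gram of oxide. Quote this with the field amplitude and frequency.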